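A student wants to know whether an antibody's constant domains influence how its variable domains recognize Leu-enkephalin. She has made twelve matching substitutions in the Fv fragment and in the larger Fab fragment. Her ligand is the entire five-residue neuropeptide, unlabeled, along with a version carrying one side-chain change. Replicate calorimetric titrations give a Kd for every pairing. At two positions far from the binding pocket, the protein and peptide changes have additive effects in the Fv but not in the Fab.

**1. When would a result like this require a longer peptide, and does hers?**

A longer peptide is needed when a minimal, labeled fragment stands in for a larger partner. Distant couplings can then vanish once native flanking residues are added, even if affinity hardly moves. Her five residues are the whole natural molecule and carry no dye. There is nothing to restore, so she can compare the constructs directly.

**2. How should she make the comparison?**

For each position in each construct, she calculates RT ln[(Kp × Kl)/(Kw × Kpl)]. These are the dissociation constants for the protein mutant, ligand mutant, wild-type pair and double mutant, respectively. She states that negative values mean a greater than additive loss of binding. She then subtracts Fv from Fab and combines independent errors as the square root of the sum of their squares.

**3. What may she conclude?**

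If both differences clearly exceed their errors across repeats, the constant domains alter how those positions couple to the substituted enkephalin residue. She can report that from the data she has.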